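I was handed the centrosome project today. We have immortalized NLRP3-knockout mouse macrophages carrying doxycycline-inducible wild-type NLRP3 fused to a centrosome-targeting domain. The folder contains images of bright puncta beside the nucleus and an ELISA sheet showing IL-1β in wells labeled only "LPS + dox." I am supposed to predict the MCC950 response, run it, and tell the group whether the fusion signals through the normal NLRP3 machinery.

First I must confirm that this fusion clusters and signals without a trigger, because that sets my prediction. I will image primed, induced cells and measure IL-1β with and without nigericin. If it needs nigericin, I expect sensitivity. If the folder is right, I expect release near 100% of vehicle even at 10 µM MCC950.

The intact binding site is no guarantee. MCC950 keeps NACHT closed, and forced clustering probably loosens it. Having the drug there before expression will not rescue inhibition. MCC950 alone could thus mislead me into saying that NACHT is bypassed, so I need the following work.

1. I will titrate MCC950 at 0.1–10 µM beside the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the indirectly acting deubiquitinase inhibitor G5 (0.3–1.25 µM).
2. I will dose 30 minutes ahead of LPS and doxycycline, harvest about 11 hours later, and compute 100 × treated/vehicle for each construct.
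3. I will check MCC950 against wild-type NLRP3 with nigericin and against R258W. That mutant shares my trigger-free schedule but should still respond.
4. I will run every drug on a trimerized pyrin domain and keep only doses that spare it. It lacks NACHT, so suppression there points to priming, viability or downstream effects.
5. I will make a Walker A version of the fusion to test whether it needs ATP binding.

If the fusion resists MCC950, yields to the others and needs ATP binding, I will report that it still signals through NACHT. If it resists everything and needs no ATP binding, I will suspect that the tag just brings pyrin domains together.

I should also tell the group that the loosening is inferred from drug responses in a few engineered mouse fusions. Human or endogenous NLRP3 would need its own testing.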